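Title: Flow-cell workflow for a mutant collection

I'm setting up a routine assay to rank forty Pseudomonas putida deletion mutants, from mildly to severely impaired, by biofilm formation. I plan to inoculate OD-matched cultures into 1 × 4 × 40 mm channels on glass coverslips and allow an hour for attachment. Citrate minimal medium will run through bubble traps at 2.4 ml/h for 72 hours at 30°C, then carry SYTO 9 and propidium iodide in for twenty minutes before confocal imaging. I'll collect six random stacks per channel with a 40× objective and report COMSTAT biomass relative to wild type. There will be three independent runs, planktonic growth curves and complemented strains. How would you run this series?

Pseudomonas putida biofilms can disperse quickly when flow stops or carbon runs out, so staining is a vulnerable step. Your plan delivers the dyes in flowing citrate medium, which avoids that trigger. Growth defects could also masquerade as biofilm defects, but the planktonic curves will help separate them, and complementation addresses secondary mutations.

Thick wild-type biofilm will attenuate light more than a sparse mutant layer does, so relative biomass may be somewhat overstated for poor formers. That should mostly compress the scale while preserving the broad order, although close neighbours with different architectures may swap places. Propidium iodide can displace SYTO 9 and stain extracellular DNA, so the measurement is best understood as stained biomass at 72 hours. Yet stained biomass is biofilm only if it is attached, so which step tests attachment? The channels never experience more than 2.4 ml/h, which in this geometry gives a wall shear of about 1 mPa. That may be too weak to clear settled cells and loose clumps, and neither dye distinguishes them from adherent ones.

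For your worst mutants, this material could be most of what you image. Their defects would be understated, and a strain that clumps without sticking could outrank one that forms a real monolayer.

I would end growth with an identical higher-flow flush of warm medium in every channel, then stain and measure retained biomass. Calibrate it on spare wild type to clear drifting cells without tearing the biofilm, and view the same fields by transmitted light before and after to see what was loose.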